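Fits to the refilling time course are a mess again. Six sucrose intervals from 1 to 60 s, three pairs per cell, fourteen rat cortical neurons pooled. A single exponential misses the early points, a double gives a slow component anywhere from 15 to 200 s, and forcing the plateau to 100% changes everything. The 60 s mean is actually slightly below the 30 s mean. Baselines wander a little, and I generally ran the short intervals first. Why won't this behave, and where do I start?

You most likely have rundown confounded with interval, on top of a fit that the data can't constrain. Running the long intervals last makes them look less recovered, which could explain the dip at 60 s, although that may just be noise. A double exponential with a free plateau also asks six means to determine four parameters, and data ending at 60 s can't define a time constant anywhere near 200 s. The slow component and plateau trade off, which is why fixing one changes everything.

Start by plotting the first response of each pair against its order in the recording, normalised to that cell's initial response, with series resistance alongside. A decline with rising resistance suggests failing access, while a decline with stable access suggests rundown or too little rest. Calculate recovery against each pair's own first response, and apply one exclusion rule throughout, such as a change of more than 20% in either measure between pairs.

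Check resistance within pairs too, if you recorded it. Sucrose itself can raise it and shrink the second response, so even complete refilling may plateau below 100%. Suspect this if, at a given interval, larger currents and resistance rises go with lower recovery.

Next, remeasure with a local baseline for every response and consistent steady-state subtraction. A 20 pA error over five seconds is 100 pC, which matters most for the small early responses. Inspect the 1 s traces for incomplete washout, and measure intervals from the end of the first application, since a timing offset alone can spoil the early fit.

Then fit the individual ratios with a single exponential and free plateau, bootstrapping whole cells for confidence intervals. Each cell supplies only half the intervals, so colour the points by cell to see whether a few are bending the curve. If the early misfit survives, two phases are quite plausible, but I'd report relative recovery at each interval and an approximate half-time, leaving the slow constant unresolved.

If you record more, counterbalance the order, add a 5 mV test step just before every application, rest about two minutes between pairs, and give every cell one common reference interval. Adding 120 and 180 s points will do more to settle the plateau than adding cells at the existing intervals.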